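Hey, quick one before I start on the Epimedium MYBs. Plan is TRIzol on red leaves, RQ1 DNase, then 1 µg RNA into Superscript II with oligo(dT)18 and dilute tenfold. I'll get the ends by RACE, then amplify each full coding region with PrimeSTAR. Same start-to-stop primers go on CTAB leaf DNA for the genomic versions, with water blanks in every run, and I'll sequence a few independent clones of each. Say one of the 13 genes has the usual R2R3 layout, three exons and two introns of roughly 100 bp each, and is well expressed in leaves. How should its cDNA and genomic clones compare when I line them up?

The genomic clone should be about 200 bp longer than the cDNA. They'll line up in three matching blocks, with two gaps of roughly 100 bp in the cDNA where the introns were removed.

Because you're using the same start-to-stop primers, both products have the same ends and neither includes the UTRs. A 750 bp coding region, for example, would give a genomic product of about 950 bp, which is easy to resolve on a gel. Each intron should begin with GT and end with AG. In the usual layout, both interrupt the MYB domain near the 5′ end, one in R2 and one in R3. That leaves two short exons of roughly 130 bp each and a longer third exon encoding the rest of R3 and the variable C terminus. Joining the three should reproduce the cDNA's open reading frame.

Leftover genomic DNA could in principle give you an intron-containing clone from the cDNA reaction, but after DNase treatment, and with a well-expressed gene, the spliced template will far outnumber it. You may see an occasional base difference between clones. One that recurs in independent clones is probably allelic, while a lone one may be an RT or PCR error, and your replicates will give you the consensus.

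If the aligner shifts a gap by a base or two, just slide it to the GT–AG boundaries.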